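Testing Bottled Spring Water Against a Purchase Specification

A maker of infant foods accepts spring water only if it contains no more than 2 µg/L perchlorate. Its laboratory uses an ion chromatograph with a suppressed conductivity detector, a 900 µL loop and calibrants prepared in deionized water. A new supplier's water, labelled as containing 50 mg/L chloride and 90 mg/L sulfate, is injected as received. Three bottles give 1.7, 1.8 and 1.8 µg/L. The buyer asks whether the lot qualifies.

A precise result just under a limit may be an exceedance. Chloride, sulfate, nitrate and carbonate elute as a large peak whose tail deforms the perchlorate signal and hampers integration. Salt-free calibrants escape this, so samples read low by either area or height. In large injections, ordinary drinking water can lose a third to a half of its signal near 1 µg/L, and perhaps a fifth at 5 µg/L. Increasing the volume worsens the loss, even as it makes the standards look better.

Experience varies between laboratories, so the analyst should first establish the size of the effect locally.

1. Determine the major anions and obtain a perchlorate-free water of similar composition. Fortify portions at the specification, 2 µg/L, and at a higher level.
2. Run them at several volumes, including the routine one. Recovery is the fortified water's response divided by the response of an equal deionized-water standard. Select a sufficiently sensitive volume giving 85–115%. Give priority to the lower level, because generous spikes hide part of the loss.
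3. Where recovery fails, dilute if perchlorate will remain quantifiable. Otherwise, pass the water through barium/silver/hydrogen-form cartridges prerinsed with 15 mL of water. Keep the flow at or below 2 mL/min and reject the first 6 mL. Add calcium chloride beforehand if calcium is low or unknown, as the barium resin depends on it.
4. Demand a resolution of at least 1.3 from adjacent peaks, and treat blanks and low spikes exactly like samples. A reporting limit near 1.5 µg/L is realistic, while anything lower requires separate validation.
5. Verify close calls with matrix-matched calibration or mass spectrometry.

Existing readings can be divided by a recovery obtained under comparable conditions. Here, any recovery below about 88% puts the lot over specification. It should be held as a probable exceedance until confirmed.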